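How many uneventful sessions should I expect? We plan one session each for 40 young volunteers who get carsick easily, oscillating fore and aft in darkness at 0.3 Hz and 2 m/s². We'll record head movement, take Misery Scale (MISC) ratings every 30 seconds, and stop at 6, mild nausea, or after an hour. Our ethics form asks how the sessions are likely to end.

People generally fear that too few volunteers will feel anything, but an hour at your acceleration brings over nine in ten to the threshold.

The harder part is that the score at which you stop needn't be the worst score reached. Rungs on a symptom ladder have no fixed duration, and a long pause can precede a leap. Your riders can go from mild nausea to retching between consecutive ratings, for reasons not understood. Writing "mild nausea at worst" would therefore understate what they are agreeing to.

MISC 6 gives no assured breathing space: over repeated sessions, roughly a quarter of people retch or vomit within 30 seconds of reaching it. For single sessions the evidence is thin, so plan on 6–25%, or about two to ten of your 40, leaving 30 to 38 without such an episode. Describe vomiting as expected on the form, and arrange consent and cleaning for ten.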